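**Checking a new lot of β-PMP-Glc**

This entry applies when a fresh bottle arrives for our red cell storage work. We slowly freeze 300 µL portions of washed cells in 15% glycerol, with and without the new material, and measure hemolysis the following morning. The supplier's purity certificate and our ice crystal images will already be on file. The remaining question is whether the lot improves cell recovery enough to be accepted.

1. Use the full 110 mM, because halving it can turn protection into injury.
2. Hold the mixed cells for 10 minutes at room temperature before cooling. Icing them or skipping this wait can put integrity 10–20 percentage points below glycerol alone, failing a good lot.
3. Stagger additions and time controls identically, because protection fades with prolonged standing.
4. Before rejecting a lot, compare post-thaw integrity after warm and cold holds of 0, 5, 10 and 30 minutes, each with controls. The recommended timing rests on sparse evidence.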